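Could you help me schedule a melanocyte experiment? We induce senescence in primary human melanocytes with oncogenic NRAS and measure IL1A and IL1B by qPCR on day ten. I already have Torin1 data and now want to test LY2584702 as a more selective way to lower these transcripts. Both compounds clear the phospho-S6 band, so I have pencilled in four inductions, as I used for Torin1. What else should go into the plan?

Please budget for a much weaker response than Torin1 gives. Matching blots confirm drug activity without predicting matching cytokine responses. In RAS-senescent fibroblasts, LY2584702 barely lowers these transcripts despite suppressing phospho-S6, while knockdown of either S6 kinase lowers them with phospho-S6 largely intact. That evidence covers one cell model, so melanocytes need their own pilot.

1. Provisionally assume a 20% reduction, accepting that you may detect none. This gives δ = −log2(0.8) = 0.32 cycles.
2. Treat your four inductions as the pilot. Split each between vehicle and drug, and calculate s, the standard deviation of the paired ΔCt differences.
3. Schedule 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. If s is 0.3, that means twelve.
4. Start with 2 µM LY2584702 and 25 nM Torin1, refreshed every two days. Add combined S6K1/2 knockdown as a second positive control.
5. Confirm that LY2584702 lowers phospho-S6, spares phospho-4EBP1 and maintains arrest.

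If the controls work, a weak response is believable, although S6K could still be required.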